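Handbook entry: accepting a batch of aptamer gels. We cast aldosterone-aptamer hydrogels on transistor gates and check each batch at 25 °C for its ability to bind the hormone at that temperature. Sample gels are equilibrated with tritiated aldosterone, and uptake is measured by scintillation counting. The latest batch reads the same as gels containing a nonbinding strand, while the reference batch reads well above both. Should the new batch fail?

A blank result can conceal binding when a neutral target is detected through transistor output. That signal requires a shape change, which temperature can abolish or invert. Here the counts measure the hormone itself, whether or not the DNA moves. Apply the ordinary acceptance test, without a temperature series.

1. Confirm that gel volume, tracer dose, incubation and rinsing matched across batches, because each affects how much hormone is retained.
2. Correct triplicate counts for background and quenching, so that differences in counting efficiency do not pass for differences in uptake.
3. Calculate specific uptake as the aptamer-gel mean minus the nonbinding-gel mean. This removes hormone held by the matrix.
4. Check that the reference batch falls within its usual range, since this shows that the tracer and procedure worked.
5. Fail the new batch if its specific uptake is indistinguishable from zero, because it has no detectable binding under the specified conditions.
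6. Inspect the DNA stock and tethering step before recasting, as degraded or missing aptamer would explain the failure.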